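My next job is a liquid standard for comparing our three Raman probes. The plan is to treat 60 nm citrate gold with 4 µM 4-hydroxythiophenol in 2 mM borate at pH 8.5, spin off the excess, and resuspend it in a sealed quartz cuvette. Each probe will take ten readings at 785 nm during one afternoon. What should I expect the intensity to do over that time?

A constant reading needs a constant population of particles in the beam, and this preparation rewrites the surface responsible for keeping them there. If an incoming molecule removes the charge by which particles repel one another, they gather into clusters and sink.

The thiol will be pushing citrate off my gold. Any clusters might briefly give a bright signal, but settling would then drain it away, and I might rate the last probe as the least sensitive.

Would the hydroxyl group keep things suspended? It sounds plausible, but under these conditions this reporter causes rapid, complete precipitation. I should expect black sediment and little signal from the liquid, quite possibly before the first reading.

The useful predictor for thiophenols on citrate gold is the Hammett constant, whereas hydrophilicity misleads. Hydroxy (σp −0.37) is an electron donor and fails along with amino and methoxy. Electron acceptors preserve the negative charge, perhaps because more binds as thiolate, though that is unproven.

I'll restrict myself to strongly positive σp and then pick a band all three probes cover. Nitro (0.78), at 1336 cm⁻¹, should do. I'll coat freshly, using 2 µL of 2 mM stock per millilitre for five minutes, and compare absorbance near 539 nm with an identically spun uncoated portion, both after resuspension and after the final reading.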